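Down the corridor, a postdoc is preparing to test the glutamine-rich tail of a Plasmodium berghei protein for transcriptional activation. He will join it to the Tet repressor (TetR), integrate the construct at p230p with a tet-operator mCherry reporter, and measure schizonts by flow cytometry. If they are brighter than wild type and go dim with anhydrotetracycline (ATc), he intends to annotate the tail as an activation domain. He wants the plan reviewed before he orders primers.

The usual approach takes shut-off by ATc as proof that the fused piece activates, but ATc releases the entire fusion, TetR included. In P. berghei blood stages, TetR alone can give about as much signal as a fusion that passes this test. His hoped-for result could therefore appear with a tail that contributes nothing, and wild-type parasites would not reveal that.

He needs one more line, expressing TetR without the tail. It must be single-copy at p230p, with the same driving promoter and reporter, and cloned by limiting dilution like the fusion. He should keep the wild-type control and the ATc groups, and add no-operator and constitutive reporter controls. The deciding comparison is mean mCherry in untreated, Hoechst-gated schizonts, fusion against TetR alone, across three independent experiments. A tie leaves the tail unproven, since an active fusion could simply be scarcer.

He should order primers for both constructs now and annotate the tail only if its fusion is significantly brighter than TetR alone.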